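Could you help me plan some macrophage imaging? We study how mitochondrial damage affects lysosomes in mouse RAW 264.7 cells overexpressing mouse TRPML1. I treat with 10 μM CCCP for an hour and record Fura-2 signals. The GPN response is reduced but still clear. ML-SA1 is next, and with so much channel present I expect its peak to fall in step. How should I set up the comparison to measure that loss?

Predicting a loss probably gets the sign wrong. CCCP generates reactive oxygen species that keep TRPML1 more active, partly draining lysosomes while making agonist more effective. Release scales roughly as channel number × open probability × driving force. Abundant channel does not make the store the limiting factor, so expect your ML-SA1 peak to rise.

First, titrate ML-SA1 on vehicle cells and pick a clearly submaximal dose, since saturation could conceal the gain. Then apply GPN and ML-SA1 to separate sister coverslips in Ca²⁺-free solution with 1 mM EGTA. Subtract baselines and divide treated by vehicle peaks for each probe.

GPN below one with ML-SA1 above one points to a sensitized, continuously leaking channel. If both are below one, depletion is likely, but it could be masking sensitization.

Confirm with whole-endolysosome patch clamp, which fixes luminal composition. Look for a larger basal current that 5 mM N-acetylcysteine during treatment largely prevents. Measure the effect's size in your own macrophages, because nearly empty stores could erase the enhancement.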